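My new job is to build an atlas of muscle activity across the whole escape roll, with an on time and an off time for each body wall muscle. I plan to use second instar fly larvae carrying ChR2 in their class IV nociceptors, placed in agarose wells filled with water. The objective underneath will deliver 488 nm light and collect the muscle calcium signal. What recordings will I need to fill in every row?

The routine approach would be to gather equal numbers of clockwise and counterclockwise rolls and average them, but that would leave half my atlas thinly supported. With this preparation, the two directions turn up about equally, yet around 80% of rolls show the facing muscles contracting into the C-bend. I can't rely on those for off times, and they may miss opposite-phase muscles, including some transverse ones.

For on times, I'll keep the rig and use contracting views only. I should be able to name muscles as they brighten and shorten, and find the same order from roll to roll.

The rest of the cycle will set my workload, so before booking the main sessions I'll mark about 20 rolls as contracting or relaxing. An even split would mean nothing needs changing.

If relaxation is rare, I'll try stimulating from above. Larvae roll toward nociceptive input, and perhaps the nociceptors closest to the light respond most, though gravity or contact with the glass could also explain the orientation. My imaging light excites ChR2 too, and I don't know whether I can turn it down far enough. If the skew flips, I can choose the phase with the lamp. If it stays, the cause remains open.

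Should I still be short, I'll record more rolls, which works whatever the cause. Six per relaxing view is an untried planning figure, so 15 views would mean about 90 rolls. I'll need many more larvae than that, since most won't roll.

Only if that is unaffordable will I activate the downstream Goro command-like neurons, remembering that some rolling pathways bypass them. They give both orientations, but might give no extra relaxing views, so switching would require a better share in a fresh 20 rolls.

I'll do the phase count first and leave the off times blank until relaxing views support them.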